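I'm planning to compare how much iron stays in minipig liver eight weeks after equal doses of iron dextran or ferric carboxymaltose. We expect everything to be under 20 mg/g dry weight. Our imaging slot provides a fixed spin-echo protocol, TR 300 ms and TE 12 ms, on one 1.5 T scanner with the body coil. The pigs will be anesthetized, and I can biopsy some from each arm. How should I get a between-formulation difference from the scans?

Each liver intensity is a tissue signal, darkened by iron, multiplied by an arbitrary scanner factor. People usually divide by muscle to remove that factor. Yet in minipigs at your timing and iron level, on at least one scanner like yours, doing so takes roughly 0.2 off the R² against biopsy. That lost precision could obscure a modest difference between formulations.

Control the scale directly instead. Freeze the gain, scan a phantom each day, and include both arms in every session. Average a 10 × 10 mm area of uniform liver without vessels or artifacts, and regress ln(biopsy iron) on that average, pooling the arms.

Record paraspinal muscle as well, so you can test the ratio by predicting each biopsied pig from all the others. Switch only if it does at least as well, or if liver and muscle drift in parallel across days.

Otherwise, predict ln(iron) for every pig from liver signal and exponentiate the difference between arm means. Report that fold difference in liver iron, with an interval that includes calibration uncertainty.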